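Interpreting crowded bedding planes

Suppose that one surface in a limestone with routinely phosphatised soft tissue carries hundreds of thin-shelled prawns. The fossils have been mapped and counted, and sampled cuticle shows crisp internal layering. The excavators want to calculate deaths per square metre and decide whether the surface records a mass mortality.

Remove moults before estimating mortality. Prawn moults can keep even their fine inner laminae, so treating layered cuticle as a probable death, as in lobsters, risks inventing a catastrophe.

Count specimens with muscle as carcasses. Count well-exposed bodies as moults when ultraviolet inspection and spectra, referenced to local tissues, confirm that the expected muscle is absent. Selective carapace loss strengthens that assignment where burial was quiet and quick. Divide carcasses by area for a minimum death density, then include the indeterminate specimens for a maximum among the preserved remains.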